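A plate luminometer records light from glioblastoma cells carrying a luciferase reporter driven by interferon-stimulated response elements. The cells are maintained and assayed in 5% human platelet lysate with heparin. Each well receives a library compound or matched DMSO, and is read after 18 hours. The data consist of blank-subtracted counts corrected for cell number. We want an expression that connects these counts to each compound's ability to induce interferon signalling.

Let R be the resting signal, L the contribution of the medium, and S that of the compound. Assuming they add, vehicle wells read R + L and treated wells read R + L + S. Therefore:

Fold induction = 1 + S/(R + L).

Matching the vehicle leaves L in the denominator, and L may be substantial because platelet lysate can activate IRF3 and STAT1 signalling, even at 2.5%. For illustration, with R = 1 and S = 9, raising L from 0 to 2 turns tenfold induction into fourfold. Priming could also change S, so subtraction is no sure remedy.

Wells containing lysate reveal only the sum R + L. Separating the terms requires another medium. Adapt cells to heparin-free 10% fetal bovine serum (FBS), initially for two or three passages. Compare unstimulated FBS, FBS plus heparin, and lysate cultures at equal density, dividing every reading by the FBS vehicle. Confirm with phospho-STAT1 and MxA, because evidence across lines is thin.

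Screen in FBS once its baseline is low and stable and added interferon raises it clearly. Lysate remains acceptable if baselines and responses match.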